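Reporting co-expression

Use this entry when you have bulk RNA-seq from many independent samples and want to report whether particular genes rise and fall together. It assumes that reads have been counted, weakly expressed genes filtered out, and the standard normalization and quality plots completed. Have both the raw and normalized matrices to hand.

1. Spearman-correlate every normalized gene with log raw library size. Many genes count non-proportionally, so scaling can leave or add trends that fake or mask strong co-expression.
2. Expect about 95% within ±2/√n for n samples if all is well. Check even single plates with clean PCA plots, because these can be affected.
3. If dependence exists, apply RUV-III or regress each gene on log library size and use the residuals, because genes need individual corrections.
4. Retest and confirm that known biology remains, since anything confounded with library size can be erased.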